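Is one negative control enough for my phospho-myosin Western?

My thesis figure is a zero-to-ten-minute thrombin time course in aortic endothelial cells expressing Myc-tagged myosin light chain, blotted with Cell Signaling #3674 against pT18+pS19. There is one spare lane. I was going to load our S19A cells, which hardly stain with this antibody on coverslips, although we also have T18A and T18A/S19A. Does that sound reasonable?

Removing either site is the customary control for a dual-site antibody, but it fails here because #3674 picks up S19A on blots when just T18 is phosphorylated. Dim coverslips, like clean results on native lysates, cannot predict how a mutant will blot.

Give the spare lane to stimulated T18A/S19A. Beforehand, blot all four constructs after three minutes of thrombin, anticipating signal from wild type and S19A and none from the other two. Confirm on a Phos-tag blot, beside Myc-tagged wild type, that the reactive S19A migrates with a single phosphate.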